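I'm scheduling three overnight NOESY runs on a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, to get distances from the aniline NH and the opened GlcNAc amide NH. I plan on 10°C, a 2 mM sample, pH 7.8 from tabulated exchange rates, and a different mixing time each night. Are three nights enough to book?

Your timetable rests on constants measured in other molecules, and such numbers bring their original surroundings with them. Start-codon strengths measured on one bacterial gene can change rank on another, probably in part because the mRNA folds differently.

Your borrowed numbers are the exchange rates, and for this compound they aim low, so you could spend three nights collecting needlessly weak peaks. The reported optimum is pH 9.4, with the amide still giving restraints despite its predicted loss above 9.

That value may move with buffer and temperature, so book a session beforehand for 1D spectra at 10°C, from pH 6 to about 10, closely spaced above 8.5. Use your nights where the weaker NH looks best. Also reserve time to assign proton and carbon shifts there and at pH 6, since agreement is what supports using the distances near neutrality.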